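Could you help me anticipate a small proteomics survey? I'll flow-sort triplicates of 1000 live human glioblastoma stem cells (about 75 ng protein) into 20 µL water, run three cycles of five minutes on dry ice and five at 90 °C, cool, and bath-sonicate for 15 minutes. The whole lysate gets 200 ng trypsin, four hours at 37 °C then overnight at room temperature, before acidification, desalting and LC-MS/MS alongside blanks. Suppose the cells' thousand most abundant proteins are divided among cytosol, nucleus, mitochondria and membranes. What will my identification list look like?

You should expect a list dominated by abundant proteins from all four compartments, roughly reflecting their abundance in the cells.

The natural worry is that water without detergent might release the cytosol and leave the rest behind. For that to skew the list badly, the insoluble material would have to be discarded or remain inaccessible to trypsin. Neither applies here. Osmotic shock, repeated freezing and heating, and sonication break open organelles and denature their proteins, and you digest the whole lysate without removing a pellet. There is also more trypsin than sample protein, with a long incubation, so it can release peptides from aggregates, chromatin and membrane fragments without those first dissolving. Very hydrophobic proteins with few exposed loops will be underrepresented, as in most tryptic surveys, but many membrane proteins have ample accessible sequence.

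The broad mixture is therefore what you should get. I would expect roughly several hundred to a couple of thousand proteins, depending mainly on the instrument and handling losses. Look for actin, tubulin, vimentin, glycolytic enzymes, chaperones and ribosomal proteins, alongside nuclear histones, lamins and hnRNPs. Mitochondria should contribute HSP60 and ATP synthase subunits, while membrane proteins should include VDACs, calnexin and the sodium/potassium ATPase. Trypsin peptides and some keratins will appear in both samples and blanks. The abundant proteins should recur across your triplicates, with patchier identification near the detection limit.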